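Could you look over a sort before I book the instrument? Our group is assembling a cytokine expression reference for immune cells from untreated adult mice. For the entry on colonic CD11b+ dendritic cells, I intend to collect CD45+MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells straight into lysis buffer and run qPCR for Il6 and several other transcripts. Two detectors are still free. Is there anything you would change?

In mouse colon, about 30% of that gate is CD14+, comprising CD26+ dendritic cells and CD26− atypical macrophages. The macrophages lack CD64, F4/80, CD88 and CX3CR1, so they would enter your lysate and contribute abundant Il6. Excluding all CD14+ cells would sacrifice real dendritic cells.

Give your free detectors to CD14 and CD26, and plot them together within your last gate. Collect CD14−CD26+ and CD14+CD26+ cells as dendritic cells, ideally separately, and put CD14+CD26− macrophages in another tube. These assignments are still provisional, so inspect cytospins for dendritic versus vacuolated morphology.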